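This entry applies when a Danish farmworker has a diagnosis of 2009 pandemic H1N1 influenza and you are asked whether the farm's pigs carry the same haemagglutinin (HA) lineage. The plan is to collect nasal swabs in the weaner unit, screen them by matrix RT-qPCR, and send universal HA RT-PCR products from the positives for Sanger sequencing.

Change the HA reaction before you begin. One universal set, and possibly others, gives no reliable sequence from most positive European pig swabs, including those rich in virus, so your plan could leave the herd largely untyped.

Amplify with the pan-HA-SIV pool, which contains a primer pair for each of avian-derived H1, human-derived H1, 2009 pandemic H1 and H3. Put 5 pmol of every primer into a 25 µL one-step SuperScript III/Platinum Taq reaction. Programme 48°C for 30 min, 94°C for 2 min, 45 cycles (94°C for 30 s, 55°C for 30 s, 68°C for 40 s), and 68°C for 2 min. Sequence the 180–230 bp product. Expect to rescue roughly two in three universal failures, but few with matrix Cq over 30.

If you find only another lineage, pandemic H1 could still be present, because the pool can overlook part of a mixture. If you find a match, investigating transmission will take longer sequences.

For this farm, sequence with the pool, and add lineage-specific multiplex RT-qPCR for weak swabs and suspected mixtures.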